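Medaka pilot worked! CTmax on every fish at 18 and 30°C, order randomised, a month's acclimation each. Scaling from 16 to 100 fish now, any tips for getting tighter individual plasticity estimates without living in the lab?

Run every fish at 18°C first, then 30°C. Warm acclimation and testing can leave CTmax raised after a month in the cold, so mixed orders can masquerade as individual differences. That's uncertain in medaka, so compare your pilot's order groups at 18°C.

Repeat measurements help too, because each plasticity estimate carries the error of both trials. I'd test every fish twice per temperature, even if that means using 60 to 70 fish.

- Run six to eight at once in separate chambers. For 100 fish, that's 50 to 67 runs.
- Automate the ramp at your pilot's rate, stir well and record chamber temperature at loss of equilibrium.
- Keep one scorer and a consistent time of day, with video for doubtful calls.
- Leave one to two weeks between repeats to limit heat hardening.
- Tag with elastomer so fish can share several tanks per temperature.

Keep some controls at 18°C throughout to catch time and retesting effects. Fit a mixed model with individual slopes, accounting for mass, trial number, tank and run. Stagger cohorts so acclimation times stay equal.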